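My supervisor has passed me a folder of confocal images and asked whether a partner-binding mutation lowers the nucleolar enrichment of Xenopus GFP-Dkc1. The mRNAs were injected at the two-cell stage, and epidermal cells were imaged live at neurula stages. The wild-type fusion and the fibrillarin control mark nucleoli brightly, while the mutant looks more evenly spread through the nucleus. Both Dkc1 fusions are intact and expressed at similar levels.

Diffuse Dkc1 can mislead in full-grown oocytes, where even the normal fusion fails to build up in nucleoli that were assembled beforehand. These images come from embryos injected before their nucleoli formed, and the wild type plainly accumulates, so I can make the ordinary comparison. I will subtract background, divide nucleolar by nucleoplasmic intensity for each nucleus, and compare the constructs using an average for each embryo. If the mutant's ratio is consistently lower, I will report that the mutation reduces nucleolar enrichment.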